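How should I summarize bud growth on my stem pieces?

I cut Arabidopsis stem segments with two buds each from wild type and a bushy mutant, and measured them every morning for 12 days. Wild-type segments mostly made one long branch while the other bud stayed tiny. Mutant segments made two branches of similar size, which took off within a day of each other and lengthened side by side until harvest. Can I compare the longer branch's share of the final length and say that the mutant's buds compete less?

Best answer: Yes, that comparison suits your data.

Similar final lengths are misleading when the branches take turns. One bud dominates, its branch stops elongating, and the suppressed bud then catches up, leaving an even pair despite strong inhibition. But your mutant's buds started together and kept growing together, and your wild-type losers stayed small. Neither genotype had a handover, so the final lengths represent what happened.

For each segment, divide the longer branch's day-12 length by the sum of both lengths. This is the relative growth index, which runs from 0.5 for equal branches to 1 for complete dominance. Include only segments with at least one active bud, meaning one that exceeded about 2.5 mm per day, and give the percentage of active segments for each genotype separately.

Then compare the index between genotypes, with each segment contributing one value. A lower index in the mutant supports weaker competition between its buds. Mention the simultaneous growth in your results, since it justifies that reading. You need no further experiment for this conclusion.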